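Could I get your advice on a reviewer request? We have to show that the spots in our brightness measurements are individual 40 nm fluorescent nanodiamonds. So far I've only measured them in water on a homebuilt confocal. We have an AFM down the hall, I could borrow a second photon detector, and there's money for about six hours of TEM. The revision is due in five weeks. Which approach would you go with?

I'd use the AFM and confocal on the same immobilised particles, since that ties each spot's brightness to its size.

1. Plasma clean a gridded glass coverslip and spin coat a dilute suspension, aiming for one particle per 10 µm². Prepare a water blank too.
2. Map the fluorescence first, using your original excitation and detection settings.
3. Scan the same areas in tapping mode, aligning by the grid and particle pattern. Use height for size, because the tip inflates widths, and flag lobed or unusually tall objects.
4. Collect 50 to 100 matched particles, then report the fraction that are single and plot brightness against height.
5. Link this to your original data by measuring some under water, since the surroundings change brightness. Polylysine helps hold them down. If the originals were freely diffusing, add DLS or fluorescence correlation spectroscopy to check for aggregation in suspension.

Allow one week for preparation, two for measurements and two for repeats and writing.

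Borrow the detector only if the reviewer means single emitters, or your diamonds mostly contain one NV centre. A single 40 nm diamond can hold several, so weak antibunching does not imply a cluster.

TEM is the fallback if AFM leaves the shapes ambiguous. Two or three hours should give a supporting size distribution, though drying can itself create clusters. To match individual spots by TEM, use a finder grid and dry it before the confocal map. Nanodiamonds still fluoresce when dry, and drying between the two images can move particles and spoil the match.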